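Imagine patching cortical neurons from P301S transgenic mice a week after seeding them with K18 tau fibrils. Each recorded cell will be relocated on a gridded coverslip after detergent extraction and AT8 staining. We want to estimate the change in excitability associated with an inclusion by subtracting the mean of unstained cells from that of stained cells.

Let I, N and U be mean excitability in inclusion-bearing, neighbouring and unseeded P301S neurons. Then I − N = (I − U) − (N − U), so any shared change cancels.

Blank staining cannot justify setting N = U: extraction removes neighbours' diffuse and punctate AT8, whose functional effect is unsettled. We must therefore measure U.

Since labs' results conflict, pilot both preparations. Classify by unextracted AT8 if it distinguishes seeded neighbours from unseeded neurons, and otherwise score inclusions alone. Report I − U unless neighbours match unseeded cells in staining and excitability.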